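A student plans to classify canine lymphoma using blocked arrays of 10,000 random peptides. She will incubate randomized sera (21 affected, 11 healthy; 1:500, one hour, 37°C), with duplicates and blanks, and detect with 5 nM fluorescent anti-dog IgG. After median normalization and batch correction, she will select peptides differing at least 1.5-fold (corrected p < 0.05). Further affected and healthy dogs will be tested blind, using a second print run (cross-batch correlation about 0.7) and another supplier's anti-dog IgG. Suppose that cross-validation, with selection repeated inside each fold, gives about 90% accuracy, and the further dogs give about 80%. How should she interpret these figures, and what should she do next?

Let's start with what each number measures. Because peptide selection is repeated inside each fold, the 90% is a fair estimate for similar dogs under the original conditions, provided duplicates stay together and batch correction doesn't use the held-out diagnoses. The 80% asks more of the classifier, since the dogs, print run and secondary are all new.

Could those technical changes hide or distort the pattern? A correlation of 0.7 means the runs share only about half their variance, and another anti-dog IgG may weight subclasses differently. But we are pooling peptides, so scattered errors partly cancel, and median normalization removes overall brightness differences. The changes also apply to affected and healthy dogs alike. They could blur the separation or shift the threshold, but would hardly create agreement with blinded diagnoses. Had they overwhelmed the signature, we would see performance near chance. They may have cost a few points, but the pattern evidently survived.

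Should we read much into the drop? With 32 dogs, each is worth about three percentage points, and a rough 95% interval around 90% runs from 75% to 97%. A similarly sized second group would give roughly 63% to 91%. We therefore can't tell whether performance really fell. We should also check class balance, since calling every original dog affected would already score 66%.

Assuming a reasonably sized, balanced second group, we have a real serum pattern that transfers to new animals and reagents, with 80% as the better working estimate. She should report both figures with sensitivity, specificity and intervals, and rerun some original sera under the new conditions to measure the technical contribution. Then she should lock the classifier and test a larger prospective group, including dogs with reactive lymph nodes, infections and other cancers, because those are what a clinician needs to distinguish from lymphoma.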